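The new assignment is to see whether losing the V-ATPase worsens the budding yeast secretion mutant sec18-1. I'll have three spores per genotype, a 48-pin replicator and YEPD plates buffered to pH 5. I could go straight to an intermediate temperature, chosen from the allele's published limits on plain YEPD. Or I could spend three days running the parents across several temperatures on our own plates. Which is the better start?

The quicker route imports a threshold from one recipe into another. The point at which a conditional mutant gives out can depend on what it is growing in, so a borrowed temperature may impose quite a different burden.

I need sec18-1 weakened but alive. If our buffer relieves it, my intermediate temperature might be fully permissive, the double might resemble the vma single, and I'd wrongly report no interaction.

I don't know that sec18-1 responds this way. But pH 5 YEPD does allow two functionally different temperature-sensitive mutants, glc7-12 and rsp5-1, to grow even at 37°C, where their doubles with a vma deletion grow very poorly. With no known mechanism, I can't tell which other alleles will follow.

I'll spend the three days. The parents and wild type go on buffered and unbuffered YEPD at 25, 30, 33 and 37°C. If sec18-1 tolerates more heat with buffer, that's suppression. I'll then put all four genotypes on one pH 5 plate, at the highest temperature where both singles clearly grow, and judge the double against the product of their relative fitnesses.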